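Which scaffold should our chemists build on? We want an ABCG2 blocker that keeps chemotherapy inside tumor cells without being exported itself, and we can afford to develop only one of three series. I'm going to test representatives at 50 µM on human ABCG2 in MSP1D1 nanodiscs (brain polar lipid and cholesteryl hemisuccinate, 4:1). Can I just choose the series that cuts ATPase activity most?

No, because you could spend the budget optimizing something the pump exports. In your formulation, 50 µM topotecan cuts ATPase activity, and topotecan is a transported drug. Put ABCG2 in liposomes and the same dose stimulates it. A deep drop with Ko143 does reflect inhibition, but Ko143 is already an established inhibitor and your scaffolds are not.

Before ranking them, put the protein into 4:1 brain polar lipid to cholesterol liposomes and repeat the measurement for every hit. Ask whether the rate rises or falls relative to those liposomes without compound. Don't compare raw numbers across the two systems, since discs run much faster at baseline.

Then see whether each hit accumulates in the liposomes more with ATP than without. Follow the hit itself, because reduced uptake of a probe substrate won't tell you whether your compound travels. Run estrone-3-sulfate separately as a positive control, and validate the assay for your chemistry before giving weight to a negative.

Set aside series showing ATP-dependent uptake, and favor one that also suppresses liposome hydrolysis and shows no uptake in a validated assay.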